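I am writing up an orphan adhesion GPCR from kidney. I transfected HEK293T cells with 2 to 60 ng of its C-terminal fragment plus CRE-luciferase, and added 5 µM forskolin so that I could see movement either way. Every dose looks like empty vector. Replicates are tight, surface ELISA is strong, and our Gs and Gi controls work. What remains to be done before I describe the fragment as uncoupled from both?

You need to exclude its activating both at once. CRE reports stimulation and inhibition combined, and extra DNA feeds both, so they can cancel across your whole titration. None of your quality checks would notice. Steps 2 to 4 matter most.

1. Run a forskolin dose-response in every line you will use, because the same concentration gives different backgrounds in different cells.

2. Repeat your titration with no forskolin, a submaximal dose and a high dose, initially 0, 5 and 50 µM. Divide receptor luminescence by vector luminescence, matching line, total DNA and treatment. Gs shows best against a low background and Gi against a high one, so a change of direction suggests both. Evidence for this reversal is thin, which is why you should check it with the next two steps.

3. At submaximal forskolin, apply pertussis toxin to receptor and vector wells. An upward shift in the ratio supports Gi/o, and a climb above vector with increasing DNA points to Gs. Gz escapes this block.

4. Compare Gαs/olf knockout cells with their parent line. Losing stimulation supports Gs, and gaining suppression supports Gi. The knockout may lose most of its forskolin response. If so, restore it with C-terminally truncated Gαs, which assists cyclase but cannot couple to receptors.

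5. Validate both interventions with your constitutive controls. Then confirm coupling with G-protein dissociation BRET, looking for a lower acceptor/donor ratio.

6. Delete the first three tethered-agonist residues and ask whether activity disappears at comparable surface expression. Include Gi blockade, since a silent mutant and a balanced fragment otherwise look alike.

Your draft can currently say "no net change at 5 µM forskolin." If everything stays flat with working controls, write "no detectable constitutive Gs or Gi activity." Gq, G12/13, ligand responses and coupling in the kidney itself remain open.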